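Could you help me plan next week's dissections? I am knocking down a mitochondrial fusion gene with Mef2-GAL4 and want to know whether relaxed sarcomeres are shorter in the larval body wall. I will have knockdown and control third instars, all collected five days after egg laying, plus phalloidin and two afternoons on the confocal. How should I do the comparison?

Equal age does not guarantee equal size, and smaller larvae can have shorter sarcomeres, so compare fibres of similar length. Choose similarly sized animals without Tubby, which itself shortens sarcomeres. Pin them alike and record VL3 fibre and sarcomere lengths. Use afternoon one to plot their relationship in each genotype, as other groups' results conflict. Then lock a common window, around 400–500 µm if both fit. On afternoon two, image extras, average eligible fibres per larva, and compare, stating exclusions. Film crawling too, since weaker activity can lengthen sarcomeres.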